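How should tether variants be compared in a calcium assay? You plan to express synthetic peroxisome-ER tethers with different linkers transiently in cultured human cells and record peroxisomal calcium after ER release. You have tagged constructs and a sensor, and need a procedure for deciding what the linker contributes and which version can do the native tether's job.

Image every variant against a peroxisome marker, and test each with ACBD5 both intact and depleted. In HeLa cells, linkers can change targeting and peroxisome position, on qualitative evidence, and a tether can enhance uptake without detectably rescuing it. Check for both risks in other lines too.

Transfect control or ACBD5 siRNA 72 hours ahead, and tether and sensor 24 hours ahead. Include a non-bridging control.

Compare localization at similar total tether brightness. Where it differs, try selecting cells with matching peroxisomal tether signal and position. Redesign variants that barely overlap.

Stimulate with 100 µM histamine in calcium-free buffer, then add 1 mm of calcium per liter in millimole terms, that is, 1 mM. Score rescue from the first rise, as depletion can spare the second. Report the baseline and rises separately, and repeat in the cytosol, where tethers can also lower the baseline. Test the tether-by-depletion interaction over independent transfections.

Claim replacement only after rescue. Report a construct effect unless electron microscopy shows different gaps with targeting, position and contact extent matched.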